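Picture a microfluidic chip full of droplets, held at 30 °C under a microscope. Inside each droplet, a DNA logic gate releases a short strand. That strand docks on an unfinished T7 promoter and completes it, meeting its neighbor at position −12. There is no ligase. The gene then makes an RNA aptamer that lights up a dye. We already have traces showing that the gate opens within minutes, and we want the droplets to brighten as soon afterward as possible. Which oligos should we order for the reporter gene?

Many of you will want the template strand in one piece, since the polymerase reads it. Others will say that a nick is a nick. Yet at −12, the strand matters. Break the template strand there and the promoter works almost as well as an unbroken one. Break the non-template strand and you should expect to wait about twice as long for an RNA-driven signal. Weaker polymerase binding might be responsible, although that is unproven.

So order three oligos. The first is the entire non-template strand, running from an upstream docking arm through the promoter to the end of the aptamer. The second is the template strand, covering the aptamer and the promoter through −12, where its 3′ end sits. The third is the strand your gate releases. It carries the missing template bases and grips the docking arm stably. Arrange to release at least one copy per gene.

Would you ever build the opposite arrangement? Yes, if you wanted one product to arrive late. Splitting its non-template strand holds back that gene alone, whereas cutting the polymerase holds back the whole droplet.

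Now test it. Load both arrangements, an intact promoter and controls without activator, all with the same transcript and enzyme batch. Vary DNA up to about 100 nM and polymerase from 1 to 4 U/µL. Record when the signal starts and when it gets halfway. Our aptamer reports directly, so compare early slopes. By tomorrow morning, saturated droplets may all look alike. And when the non-template nick trails, don't assume your annealing failed.

If you add an inhibitor that the RNA must overcome, estimate the halfway time as lag + (free inhibitor + half the target concentration) / RNA production rate, assuming steady synthesis and fast one-to-one binding.

Trust the ranking more than the factor of two, because the evidence is limited and indirect. Even a template nick may cost something. Measure again if you change the nick position, temperature, promoter or polymerase.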